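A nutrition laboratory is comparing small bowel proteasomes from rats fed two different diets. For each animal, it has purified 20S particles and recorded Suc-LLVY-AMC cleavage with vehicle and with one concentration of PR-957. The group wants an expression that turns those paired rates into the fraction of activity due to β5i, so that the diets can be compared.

Assume activities add and standard proteasome is spared. Let β5i supply fraction f, including a fraction s of total activity from β1–β2–β5i intermediates. These need more PR-957, so a dose just blocking the other β5i subtypes inhibits them only by fraction p. Then

1 − treated rate/vehicle rate = f − s(1 − p).

The shortfall, s(1 − p), masquerades as standard proteasome and vanishes when p = 1. Therefore, titrate purified β1–β2–β5i and choose a dose that fully blocks it while sparing standard proteasome. The limited evidence concerns human proteasomes, so confirm the shift with rat references.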